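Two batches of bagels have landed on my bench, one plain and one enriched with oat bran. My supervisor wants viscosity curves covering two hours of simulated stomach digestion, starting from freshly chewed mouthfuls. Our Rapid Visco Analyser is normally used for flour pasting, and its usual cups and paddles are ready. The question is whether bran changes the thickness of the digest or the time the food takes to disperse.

It is tempting to borrow the flour setup, but flour disperses in water and chewed bagel sticks together. The whole ball could ride around on the paddle while giving me a perfectly believable curve.

So the cup needs baffles. I will cut three plastic strips to 1 × 1 × 50 mm and fasten them upright, equally spaced around the inside. The normal paddle stays, since the remaining gap of about 1 mm helps tear the ball apart. I cannot assume this suits bagels, so I will inspect a pilot for clinging dough, jams and strips lifting in the warm acid.

Bran may change bolus moisture, so I will measure dry matter for both batches and load 3.1 g of solids per 25 ml. I will digest with pepsin at pH 3, 37 °C and 120 rpm, three times each in shuffled order.

Recording every second should capture the jolts as pieces snag. When those die away is my rough indicator of dispersal, while the underlying curve's endpoint gives relative thickness. Before going home, I will neutralise and wet-sieve the digests to look for surviving chunks.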